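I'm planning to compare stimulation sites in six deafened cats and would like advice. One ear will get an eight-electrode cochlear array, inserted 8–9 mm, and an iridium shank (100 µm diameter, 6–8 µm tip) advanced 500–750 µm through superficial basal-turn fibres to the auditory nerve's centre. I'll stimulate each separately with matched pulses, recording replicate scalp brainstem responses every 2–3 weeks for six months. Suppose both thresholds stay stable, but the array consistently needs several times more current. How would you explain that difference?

Threshold depends strongly on the distance and tissue between an electrode and its target. The array sits in conductive perilymph, which shunts current along the scala tympani, and it is separated from the neurons by bone. The shank's small tip lies among the axons and produces a steep local field, so much less current brings nearby fibres to threshold.

Because the shank passes through basal-turn fibres, which the array also stimulates, could insertion damage be raising the array's threshold? A track 100 µm wide and 500–750 µm long covers roughly 0.05–0.08 mm², a small fraction of a nerve on the order of a millimetre across. Some fibres will be injured, but a threshold response needs only a modest synchronized population, and an array inserted 8–9 mm reaches a broad stretch of the cochlea. Losing a narrow strip might trim maximum amplitude or raise threshold slightly. A severalfold rise, roughly 10 dB or more, would require extensive loss across that region, which is unlikely from such a track. Stable thresholds also argue against progressive damage, although they cannot exclude a small initial injury.

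I would attribute the difference to more efficient electrical coupling by the penetrating electrode. It delivers current directly among the nerve fibres, while much of the array's current spreads away before reaching them, and that advantage persists over the six months.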